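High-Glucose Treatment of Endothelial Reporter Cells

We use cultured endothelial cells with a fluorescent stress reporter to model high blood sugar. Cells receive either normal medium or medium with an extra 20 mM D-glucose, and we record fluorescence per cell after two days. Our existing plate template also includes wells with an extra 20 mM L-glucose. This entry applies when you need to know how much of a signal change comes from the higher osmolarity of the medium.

1. Add wells with 20 mM sorbitol to the first plate. L-glucose tests the need for metabolism, but it remains a reducing sugar and may have effects of its own. Used alone, it could make a glucose response look osmotic.
2. Keep basal glucose and added volume identical, giving baseline wells water, so that only the supplement varies.
3. Estimate sorbitol minus baseline, L-glucose minus sorbitol, and D-glucose minus L-glucose, with confidence intervals. Provided effects add, these separate the osmotic, shared nonosmotic and D-specific contributions.
4. Test each glucose against sorbitol before naming a cause. Three similar responses suggest osmolarity, whereas two glucose responses beyond that of sorbitol suggest an action independent of glucose metabolism.
5. Mark older plates as unresolved if both glucoses acted and sorbitol was missing, because either explanation fits them.
6. Bring in a chemically unrelated osmolyte if sorbitol is unclear, since its equivalent osmotic load is an assumption.

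Evidence for L-glucose activity is limited and may not carry over to these cells. Your L-glucose versus sorbitol comparison checks it for this reporter.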